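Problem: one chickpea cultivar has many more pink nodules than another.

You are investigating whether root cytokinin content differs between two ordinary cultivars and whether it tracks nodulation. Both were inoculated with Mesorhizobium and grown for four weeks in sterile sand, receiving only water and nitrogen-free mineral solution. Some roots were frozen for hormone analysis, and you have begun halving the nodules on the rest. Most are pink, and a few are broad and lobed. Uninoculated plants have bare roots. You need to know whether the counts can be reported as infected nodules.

Yes, continue scoring by colour. Pink centres become misleading when chickpea has been dosed with a cytokinin such as benzylaminopurine. That treatment can induce pseudonodules that turn pink as they mature despite containing no rhizobia, and infection must then be read from cells in stained sections.

Your plants received only inoculum, water and minerals. Cytokinin is something you are measuring after harvest, and none was applied. The usual interpretation of a pink nodule therefore holds, and the difference between cultivars gives no reason to add sectioning or culturing.

Finish the harvest as follows.

1. Wash each root system gently over a sieve, keeping detached nodules with the plant they came from.
2. Record that the uninoculated plants have no nodules. This supports the conclusion that stray rhizobia did not spread through the experiment.
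3. Code the samples so that the scorer does not know the cultivar, and work through them in mixed order.
4. Count all nodules on each plant, then halve them while fresh and inspect them under consistent lighting.
5. Score pink or red interiors as infected. Include the broad, lobed ones on the same terms, since ordinary chickpea nodules vary in shape.
6. List white, green and decayed nodules separately. White nodules may be young or ineffective, and green ones are usually senescing, so lack of pink does not prove lack of bacteria.
7. Compare pink and total counts between cultivars, using independently potted plants as replicates. If the root systems differ greatly in size, also express the counts per gram of dry root.

State in your methods that nodules were classified by internal colour. You can then compare the counts with the hormone measurements as planned. Any claim about how much nitrogen each cultivar fixes will need its own measurement.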